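Nerve bundles in mouse skin run inside sleeves of cells that express Cdh5, a gene regarded as a badge of vessel lining. Deletions driven by Cdh5 therefore hit the sleeves too, and vessels may be wrongly credited with effects on nerves.

In patients' blood, CD45 is used to recognise and exclude leukocytes. Some circulating tumor cells also bear it, probably acquired from leukocyte vesicles, and go uncounted. In both cases, one marker groups unlike cells under a single name.

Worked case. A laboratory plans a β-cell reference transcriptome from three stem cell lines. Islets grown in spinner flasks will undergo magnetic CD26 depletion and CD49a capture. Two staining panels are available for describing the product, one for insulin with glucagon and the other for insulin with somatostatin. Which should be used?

CD49a may also group unlike cells. Because it is used to include, like Cdh5, rather than exclude, like CD45, the error would inflate the β population and put foreign transcripts into the reference.

The second panel is better. Glucagon tests for α cells, which the depletion already targets, but δ cells are merely assumed to flow through. They can instead form about a sixth of the captured cells, possibly through CD49a of their own. Evidence from different laboratories is mixed, so each line needs checking. Stain sparsely plated cells, including DAPI, and score several hundred per preparation. Divide the insulin-only and somatostatin-only counts by total nuclei to estimate β purity and δ carryover.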